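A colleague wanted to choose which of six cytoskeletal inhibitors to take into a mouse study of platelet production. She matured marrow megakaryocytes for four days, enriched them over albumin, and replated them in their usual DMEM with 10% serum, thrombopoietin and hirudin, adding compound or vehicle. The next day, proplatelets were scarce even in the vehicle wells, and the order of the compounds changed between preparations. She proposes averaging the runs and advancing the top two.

The shortlist should wait, because inhibition is hard to rank when the controls barely respond. Replating in serum probably contributed. Proplatelets arise almost entirely during G1, and removing serum appears to arrest mature cells there.

She should grow the cultures as before, since maturation needs endomitosis. Directly after enrichment, she should wash them gently without serum and transfer them to warm, serum-free DMEM containing compound or vehicle. Hirudin can be dropped, as starved marrow cells respond without it. Thrombopoietin should be identical in every well.

After imaging hourly for 24 hours, she can calculate 100 × proplatelet-bearing megakaryocytes / all megakaryocytes and compare each compound with its own preparation's vehicle. Viability and total counts will help separate inhibition from toxicity.

Not every laboratory sees the benefit, so she should first compare vehicle wells in both media across at least three independent preparations. If starvation gives a stronger baseline, she can rank the compounds there. Any claim about tip shape will also need serum-containing wells, since starvation itself makes tips smaller and more numerous.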